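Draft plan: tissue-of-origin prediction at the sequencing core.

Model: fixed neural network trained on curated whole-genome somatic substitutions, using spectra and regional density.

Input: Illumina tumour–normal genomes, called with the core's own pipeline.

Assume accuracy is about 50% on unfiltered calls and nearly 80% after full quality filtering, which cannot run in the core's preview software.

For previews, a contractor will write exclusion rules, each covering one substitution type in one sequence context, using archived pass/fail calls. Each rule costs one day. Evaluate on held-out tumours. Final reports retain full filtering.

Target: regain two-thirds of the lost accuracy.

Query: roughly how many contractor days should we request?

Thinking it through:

Regaining two thirds of a 30 point loss means reaching about 70% accuracy. There are 96 substitution classes in trinucleotide context, so evenly spread damage would suggest about 64 rules. That estimate assumes that each class contributes equally, which is unlikely for Illumina errors.

Sequencing and library artefacts strongly favour particular contexts, such as T>G calls in G-rich sequence, oxidative C>A calls and miscalls beside homopolymers. In an illustrative genome with 5,000 true substitutions, an average class holds about 50, and many T>G classes hold fewer. If 3,000 false calls fall mainly into four classes, each gains several hundred, creating peaks unlike anything the network saw in curated data. The same number spread evenly would add only about 30 per class and leave the main peaks recognisable. The concentrated errors should therefore do disproportionate harm, and removing them would also clean up the regional density input.

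Exclusion discards real mutations too, but dropping four minor classes costs only a few percent of them. Dropping dozens would erase the spectrum that the fixed network relies on, so a long contract would probably defeat itself. The main threat to a short one is that the failed calls are mostly germline leakage or mapping errors, which are more diffuse and overlap real signal. Matched normals limit the former, while the latter depends on the core's pipeline.

The reasonable request is about five contractor days, with the expectation that a handful of rules will recover most of what this method can recover. Confidence is moderate on that scale and lower on reaching exactly 70%. Before commissioning, the core should rank classes by failed relative to passed calls in the archive and try masking the top few offline, keeping the held-out tumours for the final evaluation.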